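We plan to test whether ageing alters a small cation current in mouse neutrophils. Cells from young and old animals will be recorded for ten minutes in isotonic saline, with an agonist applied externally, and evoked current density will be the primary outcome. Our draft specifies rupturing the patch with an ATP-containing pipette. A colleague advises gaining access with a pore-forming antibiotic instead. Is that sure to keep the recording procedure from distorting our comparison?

Rationale. After rupture, neutrophils develop a swelling-activated anion current that amounts to tens of picoamperes or more near +100 mV within five minutes. It would enter our baseline-subtracted outcome as an apparent agonist response. A slightly hypertonic bath does not stop it, and gluconate still passes at approximately one-sixth of the permeability of chloride.

Expected benefit. For this source of distortion, the answer is yes. The anion current remains essentially absent in amphotericin perforated patch when cells are not osmotically swollen. The configuration prevents pipette delivery of chelators and messengers, which our design does not require. It does often permit spontaneous NADPH oxidase activation, a separate source of depolarising current.

Procedure. Both age groups will be recorded by amphotericin perforated patch without an anion channel blocker. We will monitor access resistance and exclude cells that rupture into whole-cell mode or visibly swell. A stable baseline will be required, and time-matched vehicle recordings and oxidase-inhibited controls will assess the oxidase contribution. We will average evoked current density within each mouse and compare ages using those averages.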